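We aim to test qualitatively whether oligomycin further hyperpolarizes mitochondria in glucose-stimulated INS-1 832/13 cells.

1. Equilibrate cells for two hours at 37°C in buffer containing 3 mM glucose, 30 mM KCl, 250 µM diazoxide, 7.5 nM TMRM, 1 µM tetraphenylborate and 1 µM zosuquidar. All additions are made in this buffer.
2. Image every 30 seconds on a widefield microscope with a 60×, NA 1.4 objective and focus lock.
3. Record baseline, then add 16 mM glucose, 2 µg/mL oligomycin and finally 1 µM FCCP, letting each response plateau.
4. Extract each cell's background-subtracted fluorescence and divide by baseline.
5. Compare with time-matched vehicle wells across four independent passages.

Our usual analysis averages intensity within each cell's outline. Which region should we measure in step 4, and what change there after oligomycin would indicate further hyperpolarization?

The right region depends on whether mitochondria that hyperpolarize draw new TMRM into the cell or merely take it from the cytosol. If the cell held a fixed amount over the recording, its average intensity could stay flat while the mitochondria brightened. Here, though, dye remains in the bath, tetraphenylborate speeds its passage across the plasma membrane, and each response is allowed to plateau. I therefore expect the cytosol to refill and the cell's total dye content to rise.

Could dye enter or leave for other reasons? Glucose and oligomycin would normally shift the plasma membrane potential through ATP-sensitive potassium channels, changing uptake by themselves. But diazoxide holds those channels open, and 30 mM KCl should keep the voltage near the potassium equilibrium potential. Zosuquidar blocks export by P-glycoprotein, so a fall in ATP should not brighten cells by slowing that pump. Additions made in the same buffer do not dilute the dye, while bleaching, loss to plastic and any unfinished loading should show up in the time-matched vehicle wells.

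Once in the matrix, TMRM could aggregate and quench, hiding further uptake. At 7.5 nM, with a partly depolarized plasma membrane further limiting accumulation, I think that is unlikely. More dye should mean more light.

I also see no gain from a smaller region. The nucleus follows cytosolic dye, which should return to about the same level at each plateau. A mitochondrial mask would be sensitive to movement, fragmentation and thresholding, especially with widefield blur. The whole-cell average is much less affected by those changes, most of its signal comes from mitochondria anyway, and focus lock limits drift.

I would go ahead with your usual analysis, averaging background-subtracted intensity within each cell's outline and dividing by baseline. Further hyperpolarization would appear as a sustained rise after oligomycin above the preceding glucose plateau, beyond any change in the vehicle wells and consistent across the four passages. The FCCP you already include should then drive the signal well below baseline. For a qualitative test, I am confident in that reading.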